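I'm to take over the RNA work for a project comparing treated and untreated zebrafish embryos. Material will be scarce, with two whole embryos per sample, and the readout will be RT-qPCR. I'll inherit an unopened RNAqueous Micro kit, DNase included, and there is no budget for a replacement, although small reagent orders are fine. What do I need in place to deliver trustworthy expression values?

My main job is to add a second DNA digest. Simply following the kit would leave genomic DNA in preparations this small, and my primers could count it as transcript. With a free choice I'd buy RNeasy Plus Micro, whose gDNA Eliminator column leaves very little.

As it is, I'll keep the bundled DNase step and follow it with Heat&Run. That means 20 µL of RNA, 1 µL of HL-dsDNase and 2 µL of 10× buffer, held for 10 minutes at 37 °C and 5 minutes at 58 °C. I don't have to repurify. I expect this to remove most of the DNA, with some surviving.

To see how much, I'll run 2 ng of RNA without reverse transcription against elfa and loopern4, using primers that work on genomic DNA. The multicopy loopern4 catches what elfa overlooks. Water and a genomic control go alongside, and the latter must amplify.

Any elfa amplification or strong loopern4 signal means digesting and retesting, then borrowing another kit if it persists. Samples that match water, or show only faint loopern4, can go forward.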